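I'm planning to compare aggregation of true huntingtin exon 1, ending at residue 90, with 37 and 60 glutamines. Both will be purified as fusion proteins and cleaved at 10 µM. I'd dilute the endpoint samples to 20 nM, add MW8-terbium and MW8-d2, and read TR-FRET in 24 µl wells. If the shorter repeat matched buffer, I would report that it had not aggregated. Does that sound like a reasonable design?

Don't fix the dilution at 20 nM, because a blank there would not show that aggregates are absent. For the closely related huntingtin(1–97)-Q46, this assay detects nothing below roughly 40 nM monomer equivalents, and the working range to plan on is several hundred nanomolar to 1 µM. The limit is not established for your C-terminus or repeat lengths, so titrate each construct.

Prepare thoroughly aggregated material from each, confirmed by something independent such as sedimentation. Dilute it twofold from about 2 µM to below 10 nM final, in replicate, beside buffer blanks, uncleaved fusion protein and cleaved Q16. Use 4 ng MW8-terbium and 40 ng MW8-d2 per 24 µl well, and read after an hour at room temperature.

Your detection threshold is the blank mean plus three standard deviations. If a curve rises on dilution, stay below the concentration at its peak.

If the two proportional ranges overlap, run your endpoints high in the shared range and read each against its own curve. If they don't, give each construct its own dilution. If either needs more protein than you can spare, titrate both in the washed MW8/MW8 electrochemiluminescence (MSD) format and compare them there.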